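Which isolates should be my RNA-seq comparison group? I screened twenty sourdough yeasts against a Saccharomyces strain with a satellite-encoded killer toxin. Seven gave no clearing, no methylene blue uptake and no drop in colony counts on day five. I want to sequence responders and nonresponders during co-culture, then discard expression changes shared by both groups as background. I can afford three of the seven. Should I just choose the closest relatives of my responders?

Relatedness is a good tiebreaker, but first establish that those seven are nonresponders. So far you have "no killing detected; morphology not assessed." All your measurements concern growth or survival, and a yeast can look normal in each while going on to form a white, raised halo enriched in elongated cells. Put that isolate in your background group and you could subtract real toxin-response genes.

Replate the candidates with both the producer and its cured derivative, after confirming loss of the satellite RNA and killing activity. Incubate until a known halo-forming pair shows its ring. If you have no such pair, try two weeks with checks at two-day intervals, although that timing is a guess.

Ring or no ring, count elongated and normal cells beside each spot and in distant lawn, using a fixed criterion and around ten independent replicates. Isolates whose ratio rises only beside the producer belong in their own group. Nobody knows how common these are, so you may find none. Pick your three from those still showing no inhibition, death or shape change.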